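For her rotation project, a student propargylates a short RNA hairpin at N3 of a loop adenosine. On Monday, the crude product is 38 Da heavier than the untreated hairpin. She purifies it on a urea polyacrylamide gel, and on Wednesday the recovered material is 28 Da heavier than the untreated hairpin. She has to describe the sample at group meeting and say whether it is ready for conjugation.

Question 1. What is in Wednesday's tube?

It most likely holds the normal purified product, a propargyl aminoimidazole. Water attacks C2 of the N3-alkylated base and opens the ring, and the formamide so produced sheds its formyl group. In round numbers, the shift is 38 + 18 − 28 = 28 Da. Looking up +28 in a modification table would wrongly suggest dimethylation or formylation. The route is inferred, and nobody has established which purification step drives it.

Question 2. How can she show that it is usable?

She should run a small copper-catalysed reaction with biotin azide, treating unmodified hairpin alongside. Only the labelled RNA should shift on a gel, because its alkyne is intact. If doubt remains, she can digest it and extract m/z 296.13 by positive-mode LC-MS. Detection at 260 nm can easily miss this nucleoside.

Question 3. Should the lack of a +56 Da peak worry her?

No. With propargyl, essentially none of that formamide is expected to outlast gel purification. Had she attached methyl or allyl, intact, hydrated and deformylated forms could all remain.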